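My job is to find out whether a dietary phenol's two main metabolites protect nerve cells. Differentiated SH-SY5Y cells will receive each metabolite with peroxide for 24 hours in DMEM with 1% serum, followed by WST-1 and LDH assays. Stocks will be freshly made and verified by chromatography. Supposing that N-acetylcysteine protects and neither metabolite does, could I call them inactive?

Degraded stocks would be the usual objection, but fresh, verified solutions answer that. I am less comfortable drawing a general verdict from one inherited recipe. Responses have their own working ranges, and conditions that suit a control may suppress the response under study. Poppy seedlings in the customary sugary medium can show little growth response to an immune trigger while Arabidopsis controls respond well, possibly because sugar offsets the cost of defence. My metabolites could be the poppies, and I might wrongly decide that the body converts this phenol into useless products.

In this assay, low-serum DMEM can mask protection that Neurobasal reveals without any pretreatment. That is known for just one compound and remains unexplained, but N-acetylcysteine succeeds either way and cannot exclude it.

I could report only "no protection detected in this medium at this injury level". Before going further, I would switch cells a day ahead to Neurobasal-A with 0.4% antioxidant-free B27, retitrate peroxide to comparable injury, and retest both metabolites beside 5 µM carnosic acid.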